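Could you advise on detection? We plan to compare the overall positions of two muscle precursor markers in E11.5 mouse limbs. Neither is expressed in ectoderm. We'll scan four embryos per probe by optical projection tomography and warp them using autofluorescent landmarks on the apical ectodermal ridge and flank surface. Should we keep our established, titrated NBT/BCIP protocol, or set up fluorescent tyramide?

Your combination of absorbing stain and warping made me check one thing. Methods that blur a boundary can assign surface material to the interior, much as cellular RNA purifying alongside virus shells gets called their cargo. In limbs, a darkly stained ridge disappears from the autofluorescence, and its signal maps into mesenchyme, probably through degraded landmarks and limited resolution. Tyramide can reduce the resulting false overlap.

For that to happen, though, there must be stain in the ridge. Your genes are silent in ectoderm, so the ridge stays visible and has no signal to misplace. Changing chemistry would gain you nothing on that score.

Keep NBT/BCIP at your established depth. Fit the warp to your usual landmarks, carry the signal across, and combine the four specimens for each marker.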